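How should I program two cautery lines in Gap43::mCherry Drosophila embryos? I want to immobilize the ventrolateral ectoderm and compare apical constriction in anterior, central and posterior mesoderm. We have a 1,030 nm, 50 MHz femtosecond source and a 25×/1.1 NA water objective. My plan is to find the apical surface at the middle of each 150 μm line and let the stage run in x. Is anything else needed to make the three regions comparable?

**Best answer:** Program z as well. The embryo is curved, so a level line meets it at different depths, and a few micrometres change how well a burn holds. During fly gastrulation, spots at the boundary between cells and vitelline membrane can restrain tissue for the whole invagination. Spots 2–5 μm inside the cells hold initially and then give way. The basis is bench practice, with no side-by-side test behind it. For you, uneven attachment could masquerade as a regional difference in constriction.

Before furrowing starts, locate that boundary along each line and refocus to it as you go. Fill the back aperture and deliver 200 mW, measured there, for 40 ms per spot, assuming about 63% objective transmission. Each line should take 12–20 s and fluoresce brightly.

Then acquire at 15–20 s intervals until invagination is over. Draw kymographs through both lines at anterior, central and posterior levels, and mark any release or tearing. Compare the three regions using only frames in which all three remain pinned on both sides.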